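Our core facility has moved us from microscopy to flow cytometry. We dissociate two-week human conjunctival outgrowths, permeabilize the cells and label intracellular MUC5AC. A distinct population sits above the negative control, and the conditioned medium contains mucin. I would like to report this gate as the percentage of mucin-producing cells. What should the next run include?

Your gate counts cells containing MUC5AC. Labeling and secretion can both survive the loss of detectable transcript, and a cytometer cannot distinguish intact protein from fragments.

Include donor-matched fresh epithelium and day-7 and day-14 outgrowths. Before fixation, set aside cells for MUC5AC RT-qPCR, a blot of the smear at roughly 500 kDa upward, and a stored-mucin lectin assay. Assay equally timed culture supernatants too, expressing both mucin pools per cell protein. Claim ongoing production only if all four persist without substantial decline, and report how much transcript and full-size protein remain relative to fresh cells.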